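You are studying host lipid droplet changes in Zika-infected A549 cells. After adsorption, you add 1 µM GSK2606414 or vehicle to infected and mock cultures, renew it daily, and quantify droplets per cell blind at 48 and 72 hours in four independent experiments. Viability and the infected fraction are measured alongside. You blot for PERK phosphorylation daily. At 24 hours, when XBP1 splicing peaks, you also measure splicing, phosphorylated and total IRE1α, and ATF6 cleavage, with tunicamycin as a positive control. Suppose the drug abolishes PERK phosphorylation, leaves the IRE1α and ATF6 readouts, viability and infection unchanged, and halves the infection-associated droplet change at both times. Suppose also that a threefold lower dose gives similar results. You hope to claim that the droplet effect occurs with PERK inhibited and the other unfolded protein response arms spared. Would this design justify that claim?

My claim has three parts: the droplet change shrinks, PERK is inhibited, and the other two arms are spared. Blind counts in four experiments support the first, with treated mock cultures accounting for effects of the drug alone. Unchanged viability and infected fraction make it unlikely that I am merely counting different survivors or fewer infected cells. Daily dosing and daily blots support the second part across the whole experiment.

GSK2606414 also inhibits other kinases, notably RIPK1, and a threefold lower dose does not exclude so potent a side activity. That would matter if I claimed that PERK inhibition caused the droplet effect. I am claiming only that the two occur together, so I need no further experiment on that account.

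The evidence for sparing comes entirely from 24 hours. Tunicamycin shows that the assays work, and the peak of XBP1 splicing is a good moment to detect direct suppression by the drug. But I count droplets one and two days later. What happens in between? Nothing I have planned would tell me, so I cannot describe either arm as spared when the droplets are counted. The lower dose does not help, because its selectivity is checked at the same early time.

Which way IRE1α moves cannot be worked out from the pathway diagram. What has been found experimentally with this compound in these infected cells is that its phosphorylation can drop partway on the second and third days after looking normal on the first, with no cleanly selective dose. The basis for that is small and the cause unresolved, but it is a direct risk to my claim. I also need to read the sensor itself, since splicing will be past its peak and may be too faint in vehicle cultures to reveal a decrease.

I will not make the claim from this design. I will measure phosphorylated relative to total IRE1α beside PERK at 48 and 72 hours, inspect the totals separately, and carry the ATF6 blot through to those times. Unless both arms still match vehicle, I will drop the word "spared" and state which sensors changed at each time.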